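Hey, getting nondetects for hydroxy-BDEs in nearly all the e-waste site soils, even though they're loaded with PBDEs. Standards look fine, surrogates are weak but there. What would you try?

My first bet is that you're losing the phenols during preparation, with ion suppression a close second. Weak surrogates alongside good standards fit either. OH-BDEs can also be orders of magnitude below the parent PBDEs, so modest losses may be enough to hide them.

Assuming you're using LC-MS/MS, split a finished extract, spike one half with natives and surrogates, and compare the added response with the same spike in solvent. A full response points to preparation losses, while a weak one means suppression.

- If it's loss, check cleanup first. A procedure designed for PBDEs can leave phenols on silica or Florisil, and basic silica or an alkaline wash removes them. Run a standard through, analyze every fraction, and try a more polar eluent, such as 10 to 20% methanol in dichloromethane.
- If cleanup recovery is good, look at extraction. Acidify the soil and use a mixture containing polar solvent, such as 1:1 hexane and acetone. Bring any aqueous phase to about pH 2 before back extraction, and measure it, since carbonate soils consume acid.
- If it's suppression, try five- and tenfold dilutions. For a lasting fix, partition the phenols into alcoholic aqueous KOH, wash away oils and PBDEs with hexane, then acidify and extract them back.

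If you're using GC, check derivatization early by spiking an extract just before that step, because dirty extracts consume reagent while clean standards react perfectly.

Also inject one extract with wide acquisition windows. Heavy matrix can shift retention, and the isomers in these soils may not be the ones in your standard mix.

Once surrogates recover well, take a low native spike through the whole method. If you find that and the soils remain blank, the nondetects are credible. Until then, report them with raised limits and a low recovery flag.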